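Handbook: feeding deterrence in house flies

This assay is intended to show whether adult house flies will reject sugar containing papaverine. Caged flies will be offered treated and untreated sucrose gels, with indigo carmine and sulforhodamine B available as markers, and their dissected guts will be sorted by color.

1. Mark the papaverine gel with sulforhodamine B and the plain gel with indigo carmine. In Drosophila, papaverine food appears to make this blue less visible over time, so swapping dyes could hide feeding. The effect isn't established for house flies.
2. Photograph blue droplets from one batch, with and without your highest dose, fresh and after storage plus assay time. Weaker blue with papaverine identifies affected food.
3. Offer red and blue plain sucrose in separate cages, because fixed colors leave dye preference unbalanced. Judge deterrence against those cages.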